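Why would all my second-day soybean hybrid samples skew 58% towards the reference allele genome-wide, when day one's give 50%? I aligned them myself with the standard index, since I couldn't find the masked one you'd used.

The standard index is almost certainly the cause, assuming day one was aligned to the masked one. Reads carrying the alternative allele have extra mismatches against an unmasked reference, so more are lost or misplaced, pushing the whole genome towards the reference allele. Your samples are probably fine.

To confirm it, run one day-one sample through exactly the commands you used for day two. If it moves from 50% to about 58%, you have your answer.

I don't have access to the masked index or a record of that run, but you can trace or rebuild it:

- Run samtools view -H on a day-one BAM. The @PG lines usually give the index path, aligner version and settings.
- If the index has gone, use bedtools maskfasta with your parental SNP VCF to replace those positions with N, then index the result. Check that the VCF and genome use the same assembly version and chromosome names, since Williams 82 has several releases.
- Alternatively, use STAR's WASP mode with the standard index and your VCF, discarding reads that fail its filter. This costs some depth but is a good choice if masking leaves residual bias.

Unless you recover the original index and settings, realign both days from the FASTQs so that processing can't masquerade as a day effect. Keep only uniquely mapped reads, given soybean's duplicated genome. Don't just rescale the counts or test against 58%, because the bias varies from gene to gene with SNP density.

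If the day-one sample stays at 50% with your commands, look at the day-two material itself. Selfed plants in a pool, or contamination with RNA from the reference-like parent, could produce this skew, and about 16% would be enough. Mapping bias grows with the number of SNPs per read, whereas contamination also shifts isolated SNPs and persists after WASP filtering. Genotyping leftover tissue at a few parental markers would then tell you whether to re-extract or resample.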